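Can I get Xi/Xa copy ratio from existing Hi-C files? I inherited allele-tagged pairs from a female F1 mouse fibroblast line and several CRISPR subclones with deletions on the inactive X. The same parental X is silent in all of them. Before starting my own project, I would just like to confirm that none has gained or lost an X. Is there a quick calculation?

Most people would count every read and normalize to the unedited line. However, intrachromosomal pairs inflate the Xi, sometimes more in deletion clones than in their parent, so that comparison can suggest a nonexistent gain.

Use only interchromosomal pairs, dropping those between the two Xs. Count ends by their own variants, then divide Xi/Xa by the matching parental ratio pooled over balanced autosomes in the same library. A value near 1, within autosomal scatter, supports equal abundance. Validation is limited, so compare with genomic DNA if you can.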